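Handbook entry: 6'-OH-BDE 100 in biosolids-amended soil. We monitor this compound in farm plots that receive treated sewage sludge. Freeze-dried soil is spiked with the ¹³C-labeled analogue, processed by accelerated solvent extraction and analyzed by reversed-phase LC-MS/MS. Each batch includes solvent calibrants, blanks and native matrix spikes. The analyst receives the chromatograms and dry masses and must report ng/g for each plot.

Native and labeled 6'-OH-BDE 100 both partly convert into an unidentified OH-pentaBDE that elutes slightly earlier in the same transitions. Accelerated solvent extraction enhances this, so integrating only the expected peak loses signal and can cause false negatives.

1. Compare an extracted soil spike with a calibrant, because calibrants understate conversion and its extent in soil needs checking. Note the product's retention offset.
2. Locate both peaks in every injection's labeled channel, because matrix shifts retention.
3. Require labeled coelution and the confirmation transition for each native peak, because other isomers share these transitions. Look for the product even without parent, and flag product-only detections.
4. Calculate R = (native parent + product areas)/(labeled parent + product areas) for all injections, so converted material counts everywhere.
5. Fit the calibrants to R = a × (native/labeled concentration ratio) + b. Report [(R − b)/a] × ng label/g dry soil.
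6. Compare the product's share between channels, and report summed-area label and native spike recoveries. Equal response of parent and product is unverified, and correction may be incomplete.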